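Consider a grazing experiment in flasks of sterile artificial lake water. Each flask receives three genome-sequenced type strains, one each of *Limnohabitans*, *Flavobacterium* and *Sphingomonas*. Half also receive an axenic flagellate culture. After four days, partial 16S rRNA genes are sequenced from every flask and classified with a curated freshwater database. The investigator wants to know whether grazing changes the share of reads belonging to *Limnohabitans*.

Reads in such an experiment are copies of genes from the organisms put into the flasks. Classification therefore amounts to sorting them among three known sources, whose 16S sequences differ at many positions.

Natural lake water presents a harder task. It can hold several closely related genera of Comamonadaceae, separated by so few bases that errors in the reference alignment affect their placement. The label Lhab-A2, for instance, apparently covers *Polaromonas* relatives as well as *Limnohabitans*. Naming unknown sequences there requires a fresh joint alignment with all neighbouring genera and a check that groups persist at different sequence lengths.

These flasks contain just one member of Comamonadaceae, and its identity is already established. *Sphingomonas* belongs to a different class and *Flavobacterium* to a different phylum. A few misplaced gaps cannot make either resemble *Limnohabitans*, so ordinary classification is sufficient.

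1. Trim primers, discard poor reads, denoise the remainder and remove chimeras.
2. Run the usual classifier with the database unchanged, and link each variant to its inoculated strain. The genomes show which variants represent different operon copies of one strain, and these should be summed.
3. Review blanks and unexpected variants for contamination, as in any culture experiment. Exclude any reads derived from the flagellate.
4. For each flask, divide the *Limnohabitans* reads by the total from all three strains.
5. Compare grazed and ungrazed treatments with flasks as the replicates, and give the difference in mean share with a confidence interval.

The result can be reported under the name *Limnohabitans* without building new trees. It describes a share of reads, so claims about cell numbers need separate counts. It also applies to the strain tested, since even very close relatives can differ in their ecology.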